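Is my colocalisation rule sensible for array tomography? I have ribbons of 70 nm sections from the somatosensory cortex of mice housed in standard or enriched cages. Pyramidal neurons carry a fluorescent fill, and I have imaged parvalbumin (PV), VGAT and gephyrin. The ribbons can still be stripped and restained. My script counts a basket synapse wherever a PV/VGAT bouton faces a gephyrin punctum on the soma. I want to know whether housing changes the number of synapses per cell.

Requiring gephyrin opposite each bouton is the usual rule, but it discards real synapses, even at your resolution. Expect roughly a fifth to a third of inhibitory synapses on these somata to lack detectable gephyrin. The missed boutons tend to be smaller, and their share varies between cells. If housing changes gephyrin content, your script could report a change in synapse number that never happened. Counting every touching bouton would instead admit terminals belonging to neighbouring cells.

Let receptors decide what counts, and score gephyrin afterwards.

1. Restain for GAD, synapsin and the GABA-A receptor α1 subunit.
2. Reconstruct each soma. With gephyrin hidden, mark every touching PV/VGAT bouton. Try several size cutoffs, since strict ones preferentially remove gephyrin-negative boutons.
3. Accept a synapse when GAD, VGAT and synapsin coincide on at least two consecutive sections, with adjacent α1 on at least one. The α1 must lie between the bouton and that soma.
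4. Inspect every section through each contact, and record gephyrin as detected or undetected.
5. Report appositions, receptor-confirmed synapses and the gephyrin-positive fraction for each cell and animal. Compare housing groups on the confirmed synapses, without applying a fixed correction factor.

As rough checks, expect about 100 apposed boutons on a layer 2/3 soma and 125 in layer 5, with gephyrin at about 65–80% of verified synapses. Do not adjust thresholds to push that towards 100%. Strong gephyrin at dendritic synapses in the same sections argues against failed staining. Undetected gephyrin may simply be scarce, and it does not mean that a synapse is silent.

The evidence is limited, not all of it is specific to PV terminals, and results differ between laboratories. Check your own gephyrin-negative fraction, ideally examining some of those contacts by serial electron microscopy before calling the counts absolute.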